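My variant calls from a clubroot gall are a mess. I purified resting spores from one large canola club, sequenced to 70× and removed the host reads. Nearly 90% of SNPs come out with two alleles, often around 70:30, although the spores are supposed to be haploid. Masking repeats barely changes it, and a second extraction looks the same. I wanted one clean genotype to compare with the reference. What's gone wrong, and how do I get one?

Most likely nothing went wrong, and your club contains at least two genotypes. Each spore is haploid, but a root can be infected many times, and mixed galls are common. A repeatable 70:30 split that survives repeat masking fits one major and one minor strain.

To confirm it, plot allele frequencies along each chromosome. Peaks near 0.3 and 0.7 across the genome at normal depth indicate a mixture, whereas collapsed duplications or stray reads would cluster in regions of unusual depth. Extra peaks suggest more strains.

You can probably recover the dominant genotype from your existing data. Call variants in a pooled mode, such as FreeBayes with --pooled-continuous, and take the majority allele where depth is at least 30 and its frequency is at least 0.65. Mask ambiguous sites rather than letting them default to the reference, and check that nearby majority alleles share read pairs. That is adequate for a general comparison, provided you label it an inferred consensus. It becomes unreliable if there are several strains or recombinants.

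For a nearly pure isolate, start from one infected host cell. Its thousands of spores are probably mostly one genotype and establish far more reliably than a single spore. Grow fresh galls on susceptible canola for about five weeks, then digest chopped tissue in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes. Pick several intact, spore-filled cells, wash off free spores, vortex each gently with beads and apply to its own pot of three six-day-old seedlings. Harvest five weeks later and resequence to at least 40× with the same filters, retaining mixed calls. Some isolates stay mixed, so accept only those with about 1% mixed SNPs or less.

If you have other clubs, screening several small ones at 20 to 30× may turn up a nearly pure one sooner.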